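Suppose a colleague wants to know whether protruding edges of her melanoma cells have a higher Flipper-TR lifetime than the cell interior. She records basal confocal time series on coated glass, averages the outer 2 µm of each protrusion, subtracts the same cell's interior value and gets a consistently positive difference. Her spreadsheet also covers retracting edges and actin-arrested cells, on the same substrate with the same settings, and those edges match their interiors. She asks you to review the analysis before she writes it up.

Edge minus interior is the usual calculation, and its weakness is that it counts any elevation at the edge, whether or not protrusion is involved. That matters when basal images on glass have a high-lifetime rim in the outer 1–2 µm that persists during retraction and after actin arrest. The subtraction can then inflate a protrusion effect or create the appearance of one.

Her retracting and arrested edges, however, read the same as the interior under matching conditions. There is no such rim in these data, so the edge pixels belong in the analysis and her subtraction answers her question.

The procedure is the ordinary one:

1. Stain with 1 µM Flipper-TR in serum-free medium for at least 10 minutes.
2. Record the basal plane at 37 °C, with 485 nm excitation at 20 MHz and detection at 600/50 nm. Gather 10–50 photons per pixel.
3. Leave 10 minutes between frames, as light exposure can halt protrusion.
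4. Use successive outlines to identify edges advancing faster than 0.2 µm/min.
5. Mark the outer 2 µm of those edges and an interior region, using the same rule for every cell.
6. Calculate each region's lifetime as Σ(nτ)/Σn, with τ the mean arrival time of a pixel and n its photon count.
7. Subtract interior from edge within each cell, then summarize the differences and their spread across cells.
8. Show the retracting and arrested values she already has beside the protruding ones.

The review should approve the analysis as it stands. She can write that lifetime is higher at protruding edges than in the interior, and that this elevation is associated with active protrusion, consistent with higher membrane tension there.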